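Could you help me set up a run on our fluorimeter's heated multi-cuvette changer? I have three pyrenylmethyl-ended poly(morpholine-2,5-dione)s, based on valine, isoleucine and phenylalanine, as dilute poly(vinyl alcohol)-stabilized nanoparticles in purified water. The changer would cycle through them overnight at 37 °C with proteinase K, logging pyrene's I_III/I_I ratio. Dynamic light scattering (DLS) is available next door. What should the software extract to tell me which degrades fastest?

Have it extract the time at which each ratio peaks, and rank earlier as faster. A search for the customary fall would miss the response, because these particles start near a water-like 0.6, gain roughly 0.06 to 0.08, and then slip partway back.

First confirm the direction. Read triplicates with and without 2 mM NaOH, before and after 24 hours at 37 °C, alongside DLS. Include the phenylalanine polymer, the only one whose base response is established.

Then run fresh particles at about 6.5 µg/mL with about 167 µg/mL enzyme. Excite at 339 nm and divide the 387 nm intensity by the 376 nm intensity. Cycle quickly at first and continue beyond each maximum, expected at roughly one to ten hours. About a third of the DLS count rate remains there, so the software must not label it complete.

Is this certain to work? Peak order matches DLS order for these polymers, but your preparation still has to pass its control. If treated samples rise and lose counts while blanks stay steady, use peak times. If blanks drift equally or nothing shifts, use DLS.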